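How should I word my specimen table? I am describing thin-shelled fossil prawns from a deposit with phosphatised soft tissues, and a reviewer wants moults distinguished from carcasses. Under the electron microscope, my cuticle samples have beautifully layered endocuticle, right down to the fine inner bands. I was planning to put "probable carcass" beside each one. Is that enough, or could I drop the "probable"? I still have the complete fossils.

On that evidence, put "indeterminate". Your inference comes from thick-shelled lobsters, whereas a prawn's shed shell can retain those same fine bands. Nobody has established how frequently.

Go back to the complete fossils. Any with muscle are carcasses. If muscle is routine in those beds, a well-exposed prawn without it is a moult. Verify that by matching spectra from several spots under ultraviolet against known muscle and cuticle. An articulated body missing just its carapace is especially convincing, provided it was covered quickly in still water. Afterwards you can test whether lamination differs between your groups.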